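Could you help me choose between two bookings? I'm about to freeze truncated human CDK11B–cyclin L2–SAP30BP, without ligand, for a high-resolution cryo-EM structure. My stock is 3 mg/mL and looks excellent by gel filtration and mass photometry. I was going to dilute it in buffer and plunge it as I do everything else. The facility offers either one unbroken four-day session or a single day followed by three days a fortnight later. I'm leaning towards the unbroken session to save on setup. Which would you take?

Check the particle orientations in 3D before committing to a long collection, which means taking the split booking. This complex can show extreme preferred orientation on conventionally prepared grids. Your purity measurements can't reveal that, and attractive 2D classes don't exclude it, so you could spend four days on a map smeared by absent views.

Since bias is expected, arrive with two preparations. Bring your stock to about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂, and divide it. On ice, add the published 21-residue cryo-peptide to one portion at 200 µM, keeping the protein concentrations matched. Order that precise peptide, because you can't assume a similar one will do.

Freeze both portions in the same sitting, with at least two grids each. Put 4 µL on plasma-cleaned UltrAuFoil R1.2/1.3 grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge.

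On your single day, record about 500 movies from every grid, choosing similar ice, with 2D classification and 3D refinement running live. Trim the sets to the same number of particles, then compare their angular distributions and directional Fourier shell correlation. You are looking for filled Fourier space, which doesn't require perfectly even views.

Please keep the peptide-free control. The recipe can give maps better than 2.5 Å, but how much of that is due to the peptide, as opposed to grid selection, particle numbers and processing, isn't known. Even with it, allow for upwards of ten thousand movies and additional classification to retrieve rare views, and consider bound peptide if you find density you can't assign.

Let the screen decide the three-day session. Use the plain grids if they have enough coverage, or the peptide grids if they alone do. If both fall short, spend the fortnight on detergent, a support film or another construct, or plan to collect with tilt.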